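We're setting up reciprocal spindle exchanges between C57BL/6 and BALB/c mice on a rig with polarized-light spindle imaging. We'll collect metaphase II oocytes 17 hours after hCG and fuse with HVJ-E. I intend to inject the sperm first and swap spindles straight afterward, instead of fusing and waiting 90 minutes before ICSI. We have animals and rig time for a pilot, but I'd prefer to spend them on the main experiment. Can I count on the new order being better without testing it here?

No. The benefit isn't seen in every lab, so run the pilot. Your plan is well founded, though. When mouse oocytes recover from fusion before ICSI, some reach anaphase without sperm, and normal fertilization drops by around 20 percentage points. Injecting first holds it close to that of ICSI alone.

On each of several days, allocate oocytes of the same age to injection first, transfer first with your 90-minute wait, and ICSI alone. Do this for both recipient strains. For the injection-first group, work as follows.

1. Culture the collected oocytes for 30–60 minutes.
2. Inject a sperm while the recipient still has its own spindle.
3. Put it straight into 2.5 µM cytochalasin B for 5–10 minutes. Keep batches small so that injected oocytes never queue for the rig.
4. Laser an opening in the zona and withdraw the spindle with a pipette of 15 µm inner diameter.
5. Take the other strain's spindle likewise. If you want about fivefold less mitochondrial carryover, use a 12 µm pipette and trim the karyoplast's cytoplasm, leaving its membrane intact, in a 5:3:2 mixture of 10% polyvinylpyrrolidone, serum substitute and 2.5 µM cytochalasin B.
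6. At once, dip half the karyoplast in HVJ-E for 40–60 seconds, slide it under the recipient's zona, and hold it against the membrane for 3–5 minutes.
7. Once it has fused, wash thoroughly in mHTF and culture in KSOM.

Record survival separately. For normal fertilization, divide zygotes with two pronuclei and a second polar body by oocytes surviving both procedures, or surviving injection in the controls.

If both orders equal the controls, stay with your usual one. If both lag, examine oocyte age, handling and cytochalasin washout. If injection first leads consistently, use it for the main experiment.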